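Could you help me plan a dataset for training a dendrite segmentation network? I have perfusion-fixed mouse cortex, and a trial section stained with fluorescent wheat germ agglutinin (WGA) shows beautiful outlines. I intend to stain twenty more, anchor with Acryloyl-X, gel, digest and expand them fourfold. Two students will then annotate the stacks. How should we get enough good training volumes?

Change the stain first, because your annotators need outlines that survive expansion. Acryloyl-X anchors through amines, and WGA has few lysines, so even bright staining can largely wash out. Stain with biotinylated WGA, wash, and bind acrylamide-modified streptavidin before gelation. The streptavidin copolymerizes, preserving the pattern even if WGA leaves. Anchor, gel and digest as planned, wash out the protease, add a biotin-coupled fluorophore, then wash and expand. Results vary between labs, so check an expanded pilot against direct WGA and a no-WGA control before committing sections or annotation time.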